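At the underside of a cell lining a blood vessel, the regulator DLC1 can block activation of the signalling protein Rho. Grind up the cell, and the effect disappears among active Rho from everywhere else.

A visual neuron likewise conceals the shapes of the patches that its inputs watch. A flickering test bar stimulates many overlapping patches, and the recording adds their responses together. In each case, merging loses information that repetition cannot restore.

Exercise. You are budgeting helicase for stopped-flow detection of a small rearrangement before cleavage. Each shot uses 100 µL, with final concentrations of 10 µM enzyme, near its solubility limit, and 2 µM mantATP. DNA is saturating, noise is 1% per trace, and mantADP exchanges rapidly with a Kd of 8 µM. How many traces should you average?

Solution. A replicate calculation needs an amplitude, and this one combines contributions that may offset each other. The rearrangement is the hidden component, like the cell's underside or a single input. Added to it is dimming as about 44% of the product goes free. The net amplitude could approach zero, and a hundred traces would merely make a real step look convincingly absent.

These signals can't be separated by location, so budget first for choosing an analog. Seek fast binding, hydrolysis and a diphosphate Kd near 1 µM or lower, giving over 90% retention. Set the number of traces from its pilot amplitude. A rearrangement that limits cleavage will share its rate, so also reserve enzyme for matching labelled ATPγS. A slow phase persisting without appreciable hydrolysis would support placing the rearrangement first.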